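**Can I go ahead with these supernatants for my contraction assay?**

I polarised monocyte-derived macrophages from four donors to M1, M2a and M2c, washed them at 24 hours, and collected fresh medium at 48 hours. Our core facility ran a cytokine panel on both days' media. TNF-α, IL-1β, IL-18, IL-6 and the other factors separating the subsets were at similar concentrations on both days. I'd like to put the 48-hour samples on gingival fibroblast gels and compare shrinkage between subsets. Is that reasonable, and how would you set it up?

Your panel shows that the cytokines distinguishing the subsets are still there after the wash, so yes, use the 48-hour samples.

Post-wash collection causes trouble when M1 cells release their characteristic cytokines early and then largely stop, as THP-1 cultures can. The wash then removes the very differences you want to test, and you would need recombinant mixtures modelled on the first day's medium. Secretion timing is not well established across culture systems, but you have measured it in yours, and that loss hasn't happened.

I would run the ordinary assay as follows.

1. Clear the supernatants by centrifugation if you haven't already, and keep them in aliquots at −80°C. Keep the donors separate and avoid repeated thawing.
2. Make all gels for a run from one fibroblast and collagen suspension. Once they have set, free their edges and take a baseline picture.
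3. Add M1, M2a or M2c medium from each donor to replicate wells, using one dilution for everything. Include unconditioned medium so you can see how much the fibroblasts contract unaided.
4. Bring every group to an identical serum level. Aim low, around 2.5% if your collection medium allows it, since strong serum-driven shrinkage can swamp a modest effect.
5. Take pictures at 24, 48 and 72 hours with a fixed scale. Work out percentage compaction as 100 × (1 − area/initial area). Keep going even if the groups overlap on day one.
6. Average the technical replicates and compare subsets within donors, using a repeated-measures or mixed model. Your biological sample size is four, however many gels you pour.

If the subsets separate, you can report that their conditioned media affect compaction differently. If they don't, report the estimate and its uncertainty, with no reason to blame loss of the cytokines you measured. Either way, medium transfer tests signalling in one direction, from macrophages to fibroblasts.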